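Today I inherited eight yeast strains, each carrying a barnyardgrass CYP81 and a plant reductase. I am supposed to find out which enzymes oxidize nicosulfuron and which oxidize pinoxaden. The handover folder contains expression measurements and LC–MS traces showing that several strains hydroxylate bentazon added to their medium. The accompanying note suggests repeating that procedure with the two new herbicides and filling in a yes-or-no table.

What would let me write "no"? I need a positive control on the same herbicide in the same format, so the bentazon traces will not do.

Nicosulfuron can give nothing in cultures carrying an active enzyme, probably through poor uptake, though that is unconfirmed. I will start it in microsomes, using cold bead lysis, clearing at 10,000 × g, and pelleting at 100,000 × g. Each 100 µL reaction gets 250 µg protein, 200 µM herbicide, and 1 mM NADPH in 50 mM Tris-HCl, pH 7.5. After 20 minutes at 28 °C, or 120 for weak activity, I will quench with acidified acetonitrile, spin, and inject promptly. My controls will be maize CYP81A9 on nicosulfuron, empty vector, and reactions lacking NADPH.

Pinoxaden, like clodinafop, carries the opposite risk, since microsomes can miss what cultures reveal. I have no microsomal positive control for it. Every negative strain, however well expressed, will therefore get 24 hours of pinoxaden feeding beside empty-vector yeast. I will compare those supernatants by LC–MS before completing the table.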